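When you test which step of virus entry an inhibitor blocks, counting particles bound on ice may miss an effect that shows at 37°C. You would then assign the whole block to steps after attachment, perhaps wrongly.

With TB40-derived cytomegalovirus at 37°C, the decoy receptor PDGFR-alpha-Fc halves the particles retained by fibroblasts and cuts the penetrated fraction to about a quarter. In endothelial cells, it lowers particle counts by about three quarters, with no specific penetration defect. On ice, the decoy binds virus yet seems to leave attachment to fibroblasts unchanged, although that observation is thin and not matched to the warm one in virus, dose, timing or staining.

One possible explanation is that ice reports only heparan sulfate tethering, while the decoy blocks firmer binding. Alternatively, treated particles may attach normally and then be degraded, or bind slowly enough that only a short exposure reveals the deficit.

One way to measure warm binding is to preincubate virus for two hours with inhibitor, buffer or an inactive control protein, then add it to cells for 20 minutes at 37°C. Replace it with medium containing the same treatment and fix 100 minutes later. With capsid and envelope labeled separately, count all particles per cell and score envelope-free capsids as penetrated. Multiplying the treated-to-control ratios for particle count and penetrated fraction estimates relative capsid delivery.

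To interpret a lower count, use one stock and dose, and compare 20 and 90 minutes on ice with 20 minutes at 37°C, with and without the 100-minute chase.

- An immediate deficit only in the warm points to impaired attachment that ice misses.
- A deficit only after the chase indicates loss after binding, through either detachment or degradation.
- A deficit on ice at 20 minutes but not 90 calls for a shorter cold assay.
- If no deficit appears, keep the usual assay.

The discrepancy is not established for other inhibitors, viruses or cells, so run this same comparison there before ruling out an attachment effect.

Reduced binding on ice still shows impaired initial attachment by itself, and an infectivity assay suffices for potency. Adding inhibitor after cold binding remains the right test of action on bound virus. In fibroblasts, the decoy reduces infection by about 40% this way. A 30-second pulse of 50% polyethylene glycol fully restores it, pointing to a block in fusion or the uptake before it.

Before calling a block purely post-attachment, count particles at 37°C alongside a matched cold arm, and score penetration separately.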